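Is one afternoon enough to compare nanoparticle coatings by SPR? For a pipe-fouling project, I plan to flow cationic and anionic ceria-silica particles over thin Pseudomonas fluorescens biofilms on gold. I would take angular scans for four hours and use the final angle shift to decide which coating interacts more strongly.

Comparing early angle shifts can make different coatings look alike. In thin Staphylococcus aureus biofilms, coated ceria-silica particles lower the angle for roughly eight hours regardless of charge, while only cationic ones raise the reflectivity at the bottom of the dip. Check whether your organism behaves similarly. Keep the dip depths unscaled, calculate the change in minimum reflectivity since injection, and subtract the change in a particle-free channel. Take a sustained rise as your provisional sign of strong interaction, and extend the run to 24–48 hours to see whether the angle climbs above baseline.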